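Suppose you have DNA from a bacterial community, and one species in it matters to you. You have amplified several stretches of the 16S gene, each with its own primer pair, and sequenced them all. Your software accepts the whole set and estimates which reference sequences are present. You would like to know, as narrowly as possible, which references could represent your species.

Each stretch had its own primers, and therefore its own amplification bias. The software fits read counts assuming equal contributions across regions, so surplus reads, like sequencing errors, can pull in extra references. Combining helps on average, but a sizeable minority of species may lose resolution. So reconstruct each region alone, then all together, with identical settings. Each time, gather all your species' groups, share each group's frequency equally among its members, and normalize to proportions p. Compare exp(−Σ p ln p), the effective number of candidates. Take the lowest provisionally, and check it against the other regions' reads.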